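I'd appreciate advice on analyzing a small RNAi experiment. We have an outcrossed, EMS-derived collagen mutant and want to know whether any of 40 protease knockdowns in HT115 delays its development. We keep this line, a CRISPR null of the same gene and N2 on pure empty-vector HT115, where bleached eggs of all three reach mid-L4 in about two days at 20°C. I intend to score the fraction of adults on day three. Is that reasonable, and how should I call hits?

Compare each knockdown with the same genotype on empty vector, plated on the same day, and then ask whether the drop in adults is larger in the mutant than in N2. That separates a possible interaction with your collagen from a clone that slows every worm.

A fixed scoring day can mislead when a mutagenized strain has only been judged on OP50, because moving to HT115 may reveal a background mutation that greatly delays growth. Your animals already develop on schedule on pure HT115, starting from bleached eggs, and they match an independent null. There is no such delay to investigate, so go ahead without extra crosses or diet tests.

Plate synchronized eggs in three independent replicates, with over 50 animals per condition. Include a clone with a familiar phenotype to show that the RNAi is working. Score on day three, once the empty-vector controls are adults, with the plate labels hidden. Calculate the change in adult fraction within each replicate. Finally, verify the inserts of promising clones and repeat those knockdowns in your CRISPR null.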